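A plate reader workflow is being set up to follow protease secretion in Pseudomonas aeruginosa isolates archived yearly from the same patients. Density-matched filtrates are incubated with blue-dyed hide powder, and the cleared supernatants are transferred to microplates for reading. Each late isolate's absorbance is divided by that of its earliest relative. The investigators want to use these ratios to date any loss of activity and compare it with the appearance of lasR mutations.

Consider what produces the ratio. Within the linear range, write the early isolate's blank-corrected signal as L + B, where L depends on LasR and B does not. If nothing else changes, losing LasR leaves the ratio R = B/(L + B).

A loss is therefore visible only when L is large enough relative to B, and both terms depend on substrate and strain. On hide, R can be low in a reference background yet near one in a clinical background. Proteases outside LasR control might explain this, but that is untested. On casein and elastin, expect R to be roughly a third or less, although the evidence covers few backgrounds.

It follows that you should measure each filtrate on skim milk agar and with Elastin-Congo Red, whose supernatant can be read in microplates at 495 nm. Convert readings through wild-type dilution curves before taking ratios. Set thresholds between known parents and mutants, including clinical pairs, while blind to sample genotype. Date the loss to the first isolate that is low in both assays, even if its hide ratio is unchanged.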